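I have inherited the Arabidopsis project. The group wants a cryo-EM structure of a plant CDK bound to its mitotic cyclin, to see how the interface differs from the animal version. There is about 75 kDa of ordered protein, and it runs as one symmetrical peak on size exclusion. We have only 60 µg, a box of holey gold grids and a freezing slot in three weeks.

A map made straight from plain buffer could be smeared right across the interface we care about. Small CDK–cyclin complexes can freeze almost entirely in one orientation, probably by sticking to the air–water interface, and my tidy peak cannot predict that. Tilting to 30° would let a single view fill only half of Fourier space. Detergent would probably need several times more protein.

So today I will order the cryo-EM additive peptide, a lysine-rich 21-residue peptide resembling the amino terminus of cyclin B1. I will dilute the complex to 0.4 mg/mL, add peptide to 200 µM on ice, and freeze it alongside a peptide-free aliquot in the very first session.

The evidence for this additive is thin, and I cannot assume it carries over to plant proteins. I will therefore take at least 500 movies per condition through live 2D classification and 3D refinement, comparing angular distributions and directional resolution. Only a grid with broad coverage and unstreaked density gets the long collection. Afterwards, I must check whether any unexplained density is peptide.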